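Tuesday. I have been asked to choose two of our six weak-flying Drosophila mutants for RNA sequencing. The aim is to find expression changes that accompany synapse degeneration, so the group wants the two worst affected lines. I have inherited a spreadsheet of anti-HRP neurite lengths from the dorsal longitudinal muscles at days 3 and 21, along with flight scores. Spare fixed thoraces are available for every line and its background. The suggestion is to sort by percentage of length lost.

What would that sort actually select? HRP shows me neuronal membrane, with or without intact synapses. In mutants like ours, deteriorating arbors often stay level or lengthen, so I could put our best candidates last and sequence the wrong flies.

I need to rank on what the boutons still contain. I'll stain the spare thoraces from both ages for HRP, Synapsin and dPak, then image one fixed region and depth of the same fiber. I must mark boutons with only HRP showing, or I'll overlook the empty ones. Each marker then gets a score of 100 × positive boutons / all boutons, with the cutoff set on young controls.

For every line, I'll subtract its background's age-related drop from its own and test the genotype-by-age interaction. The two with the largest well-supported excess losses go forward. Length, raw counts and density can sit in side columns, since background affects growth and growth alone dilutes density.

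I'll compare my shortlist with the flight scores too, because missing markers don't prove failed function. If the ranking is close, I'll stain more animals before ordering libraries.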